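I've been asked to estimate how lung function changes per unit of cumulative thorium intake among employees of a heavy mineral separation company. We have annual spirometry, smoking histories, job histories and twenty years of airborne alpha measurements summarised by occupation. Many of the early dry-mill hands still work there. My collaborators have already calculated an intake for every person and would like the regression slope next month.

The first job is testing that intake column against urine or lung measurements in the long-serving, heavily exposed people. If true intakes were uniformly threefold higher, my slope per becquerel would be threefold too steep. Occupational averages also hide large personal differences.

Where the predicted signal beats detection limits and diet, I'll arrange repeated 24-hour urine ICP-MS, unexposed controls and, if feasible, lung counts. I'll divide each background-corrected result by the current ICRP prediction for 1 Bq/day over that person's employment, assuming Type S, nose breathing and measured particle size. That yields average Bq/day to set beside air estimates from identical years.

Meanwhile I'll verify coarse-dust sampler efficiency, filter self-absorption, spread within occupations and breathing rates for everybody.

Where discrepancies survive, I'll investigate, reassess those individuals and show slopes under both sets of intakes, varying particle size and dissolution too. I can't borrow a multiplier, because the evidence is limited to one industry and depends on models. Dropping non-detects would bias my comparison, so they stay in as upper limits. Recent low-dose hires keep corrected air estimates.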